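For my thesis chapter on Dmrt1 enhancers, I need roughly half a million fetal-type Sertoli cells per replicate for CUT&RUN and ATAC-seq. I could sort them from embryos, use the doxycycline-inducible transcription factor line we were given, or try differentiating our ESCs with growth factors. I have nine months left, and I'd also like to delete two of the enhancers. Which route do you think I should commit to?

Commit to the inducible line, with one small embryo collection for validation. It is the route most likely to deliver both the numbers and the deletions in nine months. Growth factor differentiation is risky to establish at that scale in the time, and embryos alone would mean many litters and new mutant mice.

First check which factors it expresses. If Dmrt1 is one, you must distinguish endogenous transcripts using UTR-specific primers, and autoregulation could mask a deletion's effect. In that case, if your ESCs are mouse XY, pilot a transgene-free backup: the fetal ovarian somatic cell protocol gives Sertoli-like cells by about day 8 if you inhibit WNT with 20 µM IWR1 from day 4, keeping its BMP4 and FGF9. Check yield and enhancer accessibility before relying on it.

- In the first six weeks, induce, sort and check SOX9, AMH and endogenous Dmrt1. Confirm that both enhancers are accessible, comparing with published fetal Sertoli ATAC-seq, and design guides meanwhile.
- In months two to five, delete each enhancer with paired guides. Keep two or three homozygous clones and matched unedited clones, checking that they retain the Y chromosome and still induce.
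- In months five to seven, profile three independent inductions, leaving two months for analysis and writing.

You probably need fewer cells than you think. ATAC-seq works with 50,000, and CUT&RUN with 50,000 to 100,000 for histone marks, although transcription factors may need more. That makes validation in sorted E13.5 to E15.5 Sertoli cells realistic.

If the enhancers are closed in the induced cells, switch to low-input embryo profiling and drop the deletions. If only the cloning stalls, use CRISPRi in a pooled population.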